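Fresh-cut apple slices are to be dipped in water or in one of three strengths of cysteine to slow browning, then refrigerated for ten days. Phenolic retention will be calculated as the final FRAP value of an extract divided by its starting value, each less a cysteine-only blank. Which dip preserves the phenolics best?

Let the phenolics alone give a signal P. After blank subtraction, FRAP returns fP, where f is the amplification by free thiol. Without thiol, f is 1. In mixtures of pure compounds it is about 2 at a twofold molar excess and nears 5 in an extreme pairing, however faint the blank.

It follows that apparent retention = true retention × (final f / starting f).

The factors cancel only if they are equal. Yet each dip delivers a different amount of cysteine, which can dwindle in storage, so losing cysteine can look like losing phenolics. CUPRAC removes the amplification but still counts cysteine in its total. We therefore need to bring f to 1 by binding the thiol.

First find out how strongly apple extract is affected. Assay water-dipped extract, cysteine at the expected carryover, and the two combined, keeping final concentrations equal. If the combination tops the sum by over 10% or so, determine free thiol in every extract and add 2.5 moles of mercury(II) acetate per mole before the reagent, with the handling and disposal that highly toxic mercury demands. When a repeat spike shows additivity, choose the dip with the highest ratio of masked final to masked starting readings.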